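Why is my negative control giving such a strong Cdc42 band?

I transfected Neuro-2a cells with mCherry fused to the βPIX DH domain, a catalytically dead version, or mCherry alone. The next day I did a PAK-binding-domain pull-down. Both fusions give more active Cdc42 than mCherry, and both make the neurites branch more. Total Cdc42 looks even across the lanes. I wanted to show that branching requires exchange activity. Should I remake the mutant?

Most people would resequence the plasmid and try a harsher mutation. Sequencing is sensible, but a completely dead domain could give your result. Active non-muscle myosin II binds Dbl-family GEFs through the DH domain and suppresses them. Your fragment may occupy myosin, letting endogenous GEFs go free, and that requires no catalysis.

Above all, keep mCherry as your baseline. Normalizing to the mutant would hide whatever the two fragments share.

1. List the fragment's binding partners. Competing for a substrate or activator should lower activity, while competing for an inhibitor should raise it.
2. Calculate pulled-down/total Cdc42 for each sample and divide by the mCherry value. Similar increases at matched expression suggest a noncatalytic effect.
3. Immunoprecipitate endogenous βPIX using an antibody against a region outside the DH domain, and blot for myosin IIB. Displacement predicts less myosin per unit of recovered βPIX.
4. Release GEFs another way with blebbistatin, starting at 50 µM for 30–60 minutes. Look for more Cdc42-GTP and less complex than with vehicle.
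5. Assay Rac1 too, since the responding GTPase can depend on cell type.
6. Keep growth factors and harvest times identical. In responsive cells, NGF transiently separates the complex within about ten minutes.
7. Test which event comes first. Active Cdc42 can itself dissociate the complex, apparently through PAK1 and myosin heavy chain phosphorylation. Ask whether displacement survives dominant negative PAK1 and whether depleting endogenous GEFs blunts activation. You may need to deplete several.

Support for this mechanism is thin, results differ among labs, and other explanations remain open, so verify it and measure its size in your cells. Don't assume it applies where myosin holds little GEF, or to full-length dead GEFs, whose other domains can make them dominant negative.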